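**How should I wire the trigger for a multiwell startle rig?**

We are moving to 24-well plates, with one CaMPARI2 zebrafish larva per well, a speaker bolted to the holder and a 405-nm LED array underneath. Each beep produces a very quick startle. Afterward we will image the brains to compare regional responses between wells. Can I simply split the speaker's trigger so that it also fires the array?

**Best answer**

Put a programmable delay on the array's branch. Have it switch on 750 ms after the beep and stay on for 250 ms.

A shared trigger would spend your light before the indicator is most convertible. That comes well after the startle, likely because calcium and the protein's response both need time to build. Even waiting 250 ms tends to leave labeling weaker and less consistent than waiting 500-750 ms, and you could mistake that scatter for well effects.

Run about 100 beeps, 45 s apart, and measure irradiance across the plate, aiming near 1.1 W/cm². On a control plate, make each flash finish as the beep begins, and check that startle rates match. Register the brains, then score each region as log2(R / median control R), where R is red divided by green.

Not every lab finds the same timing, so first try 250, 500, 750 and 1,000 ms on about ten larvae apiece. Keep whichever gives strong, reproducible enrichment in auditory regions chosen in advance.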